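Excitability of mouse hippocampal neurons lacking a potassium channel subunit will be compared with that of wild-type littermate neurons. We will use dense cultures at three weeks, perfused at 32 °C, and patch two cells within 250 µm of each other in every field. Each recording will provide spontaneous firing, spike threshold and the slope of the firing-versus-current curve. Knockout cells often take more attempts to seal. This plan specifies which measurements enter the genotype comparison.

Eligible measurements will begin ten minutes after the most recent seal or failed approach in the field, with equal delays for both genotypes. Spontaneous activity, including any cell-attached logging, will come first, followed by current steps.

Recording as soon as seals stabilize could confuse handling with genotype. An approaching pipette can set off a calcium wave that makes neighbors more excitable for several minutes, and knockout fields receive more approaches. Neither stable input resistance nor a pipette filled with bath solution rules this out.

The effect is known from rat cortical cultures at room temperature, so its size and duration here are uncertain. In pilot pairs of each genotype, we will measure a rested first cell, seal its neighbor at minimal pressure, and repeat the steps after 2, 5 and 10 minutes. Cells that slowly depolarize during the approach will be analyzed separately against their own baselines. We will also count cell-attached spikes per minute. If threshold, gain or rate has not settled, both genotypes will get a longer delay.

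Eligible values will enter a mixed model with genotype fixed and fields nested within culture preparations as random effects.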